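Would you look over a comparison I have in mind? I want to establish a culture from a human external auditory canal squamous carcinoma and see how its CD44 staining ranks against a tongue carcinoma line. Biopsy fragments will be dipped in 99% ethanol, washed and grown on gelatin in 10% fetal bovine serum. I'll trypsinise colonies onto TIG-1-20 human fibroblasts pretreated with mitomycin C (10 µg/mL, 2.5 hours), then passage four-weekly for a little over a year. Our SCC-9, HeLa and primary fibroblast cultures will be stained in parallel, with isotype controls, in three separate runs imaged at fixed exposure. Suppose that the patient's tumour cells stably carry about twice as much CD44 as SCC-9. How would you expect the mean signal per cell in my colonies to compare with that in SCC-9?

My first expectation is about twice the SCC-9 signal. The difference is stable by your assumption, and parallel staining at fixed exposure should preserve it, once isotype background is subtracted and provided the images aren't saturated.

What could undo that is the colonies no longer being the patient's cells after a year. Could the feeders take over? TIG-1-20 cells are normal fibroblasts with a finite lifespan, and your mitomycin treatment is a standard arresting dose. A rare survivor would have limited capacity to expand and would grow as spindle cells, easily distinguished from compact squamous colonies. Fibroblasts from the biopsy face similar limits. Feeders do express CD44, but you are measuring cells within the colonies, so the surrounding layer needn't enter the mean.

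What about HeLa or SCC-9, since you keep both? Either would need an actual transfer into the culture, and nothing in your plan provides one beyond the ordinary risk of working in the same laboratory. HeLa doubles roughly daily, so it would crowd the dish long before a four-weekly split and thrive without feeders, which would be hard to miss. SCC-9 would be less conspicuous and would bring the ratio to about one, but that would be a handling accident, and I have no reason to predict it. The routine STR profile that any new line needs, matched to the patient's tissue, will document its identity, so keep a piece of the biopsy.

Neither possibility changes my prediction. Your colonies should rank above SCC-9, with a background-corrected mean CD44 signal per cell of roughly double. Expect some scatter around that ratio across the three runs, since imaging is only semi-quantitative, but the order should be consistent.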